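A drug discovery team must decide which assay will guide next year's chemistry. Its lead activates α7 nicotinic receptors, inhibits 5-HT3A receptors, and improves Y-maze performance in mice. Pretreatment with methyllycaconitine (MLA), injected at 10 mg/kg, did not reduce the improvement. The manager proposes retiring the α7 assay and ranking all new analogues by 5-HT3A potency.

Question 1: Do the data justify retiring the assay?

They do not. So little MLA enters the brain that roughly five of every six α7 receptors may have stayed free, which is ample for an agonist to improve memory. The team could spend a year removing the very activity that makes its lead work.

Question 2: What should happen before the decision?

The team should choose a blocker by measuring brain occupancy. Subcutaneous NS-6740 at 10 mg/kg can cover almost every receptor. Because MLA occupancy evidence is limited and results conflict across labs, both drugs deserve checking by forebrain radioligand binding on the maze schedule. The percentage drop in specific binding relative to vehicle is the occupancy. A nearly saturating dose should then challenge a low effective lead dose, alongside blocker-only and known-agonist controls.

Question 3: How should the outcome steer the chemistry?

Losing the improvement favors keeping the α7 assay, while persistence under verified blockade favors looking elsewhere. NS-6740 also inhibits 5-HT3A at micromolar concentrations, so the team should examine that overlap and seek confirmation in α7 knockout mice before committing.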